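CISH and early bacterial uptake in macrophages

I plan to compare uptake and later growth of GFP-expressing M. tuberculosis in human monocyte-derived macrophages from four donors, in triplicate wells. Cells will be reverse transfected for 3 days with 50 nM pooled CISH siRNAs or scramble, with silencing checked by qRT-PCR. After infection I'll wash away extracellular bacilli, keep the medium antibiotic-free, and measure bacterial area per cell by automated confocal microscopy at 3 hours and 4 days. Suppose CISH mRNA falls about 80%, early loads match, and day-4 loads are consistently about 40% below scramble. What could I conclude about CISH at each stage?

Let's follow the bacilli from the medium to the final number. They bind, enter and survive the wash, and at three hours we measure them before appreciable replication. Matching loads tell us both groups start alike, although residual CISH protein could still be sufficient for uptake.

Over four days, bacilli can multiply, die or leave with a dying macrophage. Could transfection toxicity produce our difference? Scramble cells receive the same reagent and RNA dose, equal uptake after three days argues against badly impaired cells, and measuring per cell corrects for simple cell loss. We would need substantial, selective loss of heavily infected cells in the CISH wells to explain 40%. Nothing here suggests that, and nuclear counts from the same images provide a check. Released bacilli can grow in antibiotic-free medium, but both groups are washed alike and start with equal loads, so this is unlikely to create the gap independently.

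Finally, we turn GFP into area. That measures bacterial burden reasonably well, but cannot separate slower division from increased killing. Our attribution also rests on one siRNA pool, whose sequence-specific off-target effects scramble cannot reveal.

We can conclude that this degree of CISH knockdown has no detectable effect on early uptake and reduces subsequent intracellular accumulation by about 40%. The likeliest reading is that CISH favours net bacterial growth after entry. Reproducing the effect with individual siRNAs or rescue would secure the attribution, while showing that CISH is entirely dispensable for uptake would require more complete protein loss.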